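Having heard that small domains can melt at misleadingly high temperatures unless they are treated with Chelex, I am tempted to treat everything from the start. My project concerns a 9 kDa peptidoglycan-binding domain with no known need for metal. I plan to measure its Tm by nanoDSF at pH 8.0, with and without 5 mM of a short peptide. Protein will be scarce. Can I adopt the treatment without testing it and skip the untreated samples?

Keep the untreated samples and run them beside the treated ones. Treating protein and ligand is workable, and the drop does occur in a fungal muramidase's cell-wall-binding domain, but yours needs its own comparison. Stray metal is the probable cause, yet resin could also lower Tm by changing the buffer or protein. Treated samples alone would not even reveal a drop.

Equilibrate washed Chelex until it holds pH 8.0. As starting conditions, mix about 50 mg per mL gently for an hour with buffer, half the protein and half the peptide, each separately. Remove it, use metal-free tubes, and verify pH and protein concentration. Run matched triplicates of both sets, with and without their respective peptide.

If Tm is unchanged, you can omit resin in future. If it falls beyond scatter, give untreated protein about 1 mM pH-matched EDTA and treated protein about one equivalent of zinc. Adopt the treated baseline when EDTA produces a similar fall and zinc brings recovery, and budget protein for those controls now.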